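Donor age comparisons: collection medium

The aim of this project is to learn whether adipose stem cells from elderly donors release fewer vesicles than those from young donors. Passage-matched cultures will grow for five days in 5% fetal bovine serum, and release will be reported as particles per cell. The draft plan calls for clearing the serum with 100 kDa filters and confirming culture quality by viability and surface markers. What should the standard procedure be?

1. **Replace the filtration step.** It removes almost 90% of serum protein. Adipose stem cells grow badly in 5% filtered serum and give smaller particle harvests, so an apparent age effect could reflect how each donor's cells tolerate the medium. Dividing by cell number cannot rule that out. Even at 10%, filtered serum can slow stem cells whose viability and markers remain normal.

2. **Precipitate one serum lot with polyethylene glycol (PEG).** Stir 25 mL of 50% w/v PEG 6000 into each 100 mL and store overnight at 4°C. A single lot keeps serum variation out of the age comparison.

3. **Centrifuge at 1,500 × g for 30 minutes and save the supernatant.** About 95% of particles are removed, on a par with filtration, while around four times as much protein is kept.

4. **Sterile-filter and add to medium at 5%.** This sustains adipose stem cells for the five days required. Record it as 4% original serum with up to 0.5% PEG, so that controls can be matched.

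5. **Count cells from both age groups on day five.** Run untreated, filtered and PEG-treated serum side by side, and repeat for any new lot. This is the main acceptance test, since living cells are not necessarily dividing at their usual rate.

6. **Incubate each medium without cells as well.** Subtract its particle count before calculating release per cell, because leftover serum particles would otherwise inflate the values most in sparse cultures.

7. **Include a PEG-only control.** An effect of the residual polymer on vesicle formation is possible, and release is the outcome here. Carry this control into any functional follow-up.

8. **Fix one preparation for all donors.** If PEG impairs growth or shifts the assay, ultracentrifuge 25% serum at 120,000 × g for 18 hours, which preserves growth but leaves about fourfold more background. If it does neither, run every donor in the PEG-treated batch.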